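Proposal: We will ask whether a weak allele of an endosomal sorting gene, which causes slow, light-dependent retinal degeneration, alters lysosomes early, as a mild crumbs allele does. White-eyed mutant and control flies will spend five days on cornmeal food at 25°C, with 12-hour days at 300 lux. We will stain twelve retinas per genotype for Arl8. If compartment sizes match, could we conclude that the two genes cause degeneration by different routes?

Review: The disease is driven by a stimulus, yet the animals will receive little of it. A weakened pathway can keep up while demand is low, so mutant and control may look alike until both are made to work. Here light supplies the demand, probably by sending rhodopsin for degradation. Matching sizes at 300 lux could therefore lead you to separate two genes that act alike.

The crumbs change itself needs light. It is seen with 12-hour days at 2,100–2,500 lux and dark nights, and even control retinas reliably show their normal rows of Arl8 compartments only with bright days. For your gene, underexposure is a suspicion that needs a pilot.

Do not simply adopt the crumbs settings, because some mutants degenerate within four to ten days at 1,200–2,000 lux despite dark nights, while others reveal endolysosomal defects in room light. Try several intensities up to 2,500 lux and several durations, including mild crumbs flies as a positive control. Make your comparison where controls form rows and phalloidin shows intact mutant rhabdomeres.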